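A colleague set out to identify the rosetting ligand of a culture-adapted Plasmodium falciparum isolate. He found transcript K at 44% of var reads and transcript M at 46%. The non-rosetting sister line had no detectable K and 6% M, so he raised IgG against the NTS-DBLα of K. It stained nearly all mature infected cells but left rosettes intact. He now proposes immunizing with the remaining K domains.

He should examine M immediately. Its presence in the sister line never disqualified it, and K could be a passenger on the same cells despite its exclusivity and staining.

Failed disruption alone does not exclude K either. He should compare both NTS-DBLα proteins for erythrocyte binding, raise anti-M IgG, and test both antibodies for disruption against irrelevant-variant IgG. The adhesin is the variant for which staining, binding and disruption agree. If K fails both functional assays, it is probably a passenger. Co-display is sparsely documented, so he should check it with two-color staining.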